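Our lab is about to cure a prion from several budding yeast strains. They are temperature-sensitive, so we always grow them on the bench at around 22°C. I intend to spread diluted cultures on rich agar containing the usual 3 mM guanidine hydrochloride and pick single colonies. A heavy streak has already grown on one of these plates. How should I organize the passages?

Your bench temperature matters here. Guanidine at 3 mM barely affects yeast at 30°C but can block colony formation near 22°C, even when heavy streaks grow. No reliable dose is established there, so first spot dilutions of your strains and wild type on 0, 0.5, 1, 2 and 3 mM at the warmest temperature they tolerate, including your intended plating density. Passage at the highest dose that reliably yields isolated colonies, because curing requires division. Confirm prion loss on drug-free medium against untreated controls, since a tolerated dose may cure incompletely.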